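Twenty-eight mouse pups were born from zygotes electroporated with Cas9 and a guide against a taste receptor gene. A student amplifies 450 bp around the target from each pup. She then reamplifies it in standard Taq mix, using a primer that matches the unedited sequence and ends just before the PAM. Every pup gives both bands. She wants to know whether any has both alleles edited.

**1. Do these bands rule out biallelic editing?**

They do not. With 1.5 mM MgCl₂, Taq can extend this primer on one-base indels and even three-base deletions, so pups without wild-type DNA can look positive.

**2. How should she make the reaction selective?**

She should vary both temperature and magnesium on wild type and sequenced mutants, including one-base indels. Hotter annealing in her existing mix may suffice at 16–30 cycles, but findings differ among laboratories, so her controls must decide. Alongside that gradient, she should supplement magnesium-free buffer to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂, keeping template and dNTPs constant, and run 40–45 cycles. The working point, often 0.8–1.0 mM, lies just above wild-type dropout, with three successful wild-type repeats and empty mutant lanes.

**3. How should she interpret the rerun?**

An outer product without an inner band marks a candidate for sequencing. A remaining band may reflect only about 1% wild type, which she should check by dilution, or an indel too far from the PAM.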